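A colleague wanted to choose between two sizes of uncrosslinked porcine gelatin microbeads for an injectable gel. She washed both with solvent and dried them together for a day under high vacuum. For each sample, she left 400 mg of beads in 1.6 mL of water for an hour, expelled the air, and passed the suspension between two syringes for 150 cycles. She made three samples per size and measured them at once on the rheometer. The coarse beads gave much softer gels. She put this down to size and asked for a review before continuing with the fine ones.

The usual approach is to read stiffness after a fixed number of cycles as a property of the beads, and its flaw is that it assumes they were hydrated during mixing. High vacuum can slow the wetting of gelatin even without heat. When such powder is mixed as soon as it meets water, much of the shear probably passes before the surfaces can stick, and good beads make a weak gel.

Here, however, every sample spent an hour in water before the first stroke. That rest removes the stiffness penalty of vacuum drying, so her reading stands. It also points in the expected direction, since beads two to three times wider can give a gel several times softer. She has no reason to change her drying or repeat the comparison.

She can go ahead with the fine beads as usual.

1. Record the mean diameter of each new batch, so that a drift in size does not pass unnoticed.
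2. Combine 400 mg of beads with 1.6 mL of water, and keep the existing 60-minute wait.
3. Expel the air from both syringes. An air volume matching the water can stiffen the gel roughly tenfold, which is enough to hide a size effect.
4. Mix at 25 °C and one back-and-forth cycle per second. Stay with 150 cycles for every sample, because stiffness climbs steeply with the count.
5. Transfer the gel straight to parallel plates, and read the storage modulus at 25 °C, 1 Hz and 0.5% strain.
6. Report the mean and spread of three separate preparations, along with bead size and cycle count.

Drying would need another look only if the gel later had to be mixed the moment water was added. In that case she should air-dry the beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Her present procedure needs no change.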